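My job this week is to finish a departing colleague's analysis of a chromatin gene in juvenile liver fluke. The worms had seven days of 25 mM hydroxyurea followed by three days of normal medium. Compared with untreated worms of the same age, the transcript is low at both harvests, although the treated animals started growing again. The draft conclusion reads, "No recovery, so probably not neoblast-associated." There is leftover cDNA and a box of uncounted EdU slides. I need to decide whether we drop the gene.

Before dropping it, I need to know whether the dividing cells came back. Bigger worms don't tell me that. After this regimen, growth can pick up while labelled nuclei linger at around a seventh of control numbers. In that case, persistently low expression is just what a neoblast gene should show.

I'll count the slides first, checking that the groups had identical labelling schedules. If labelling was continuous, it includes descendants, so I'll need fresh worms with a final 24-hour pulse to measure ongoing proliferation. Next I'll run nanos and argonaute on the leftover cDNA and divide each value by its age-matched control.

If EdU and both markers remain down with our gene, it goes forward to in situ co-localisation. If they recover and our gene doesn't, the draft conclusion stands. I do need those checks, since the evidence for non-recovery is narrow and doesn't prove that the cells die. Should we want a true rebound test, I'll first find a milder exposure after which labelling verifiably returns.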